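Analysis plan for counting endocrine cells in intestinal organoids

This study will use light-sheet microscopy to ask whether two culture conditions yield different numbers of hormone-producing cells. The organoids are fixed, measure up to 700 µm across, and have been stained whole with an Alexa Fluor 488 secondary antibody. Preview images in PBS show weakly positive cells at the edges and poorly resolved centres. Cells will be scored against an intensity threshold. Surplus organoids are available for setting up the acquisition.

We will keep iohexol low in the immersion medium and obtain the remaining refractive index from other solutes. Our default will be OPTIClear, with 32% w/v iohexol and an index of 1.47-1.48. Iohexol and similar iodinated contrast agents reduce the brightness of xanthene fluorophores, including our label, and signal falls further as iohexol increases. Filling the chamber with ordinary RIMS, at 80-88%, could therefore cause weakly positive cells to be scored as negative. We will not rely on antifade, which addresses bleaching and is unlikely to reverse this dimming.

Preparation. Every 10 mL will contain 3.2 g iohexol, 2.05 mL 2,2'-thiodiethanol and 2.0 g N-methylglucamine. These will be dissolved in a small amount of water, brought to pH 7-8 with hydrochloric acid and diluted to volume.

Handling. Washed organoids will equilibrate for six hours at 37 °C, under mild agitation, in no less than threefold their volume. They will be mounted in their incubation medium and scanned promptly, with the same formulation in the chamber. Storage will be in PBS to avoid the decline that accompanies extended immersion.

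Validation. Existing evidence rests chiefly on dye tests and human brain, and OPTIClear itself dims this label somewhat. Surplus organoids will therefore be imaged in buffer, assigned to OPTIClear or RIMS, and imaged again at equal power and exposure, with the sheet refocused for each liquid. For the same cells we will compute:

Retention = (cell signal − background) in medium / (cell signal − background) in buffer.

Only outermost cells will enter this calculation, so that gains in transparency are unlikely to conceal lost brightness. Contrast at the deepest required plane will be assessed separately. Both readings will be repeated after the longest anticipated queue for the instrument.

Decision rule. Among media that resolve cells at the required depth, we will select the brightest. That medium, its immersion time and the scoring threshold will be fixed for both culture conditions before counting begins.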